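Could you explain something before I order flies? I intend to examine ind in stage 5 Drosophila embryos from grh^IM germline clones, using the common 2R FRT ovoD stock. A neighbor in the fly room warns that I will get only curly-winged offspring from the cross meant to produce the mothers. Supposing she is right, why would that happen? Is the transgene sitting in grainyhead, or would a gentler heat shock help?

She is right. That ovoD chromosome is zygotically lethal in combination with grh alleles, so the straight-winged females you need die. They do so without any heat shock, and a gentler one won't save them.

An insertion in grh is a likely explanation, because it would leave those animals without a good copy of the gene. It hasn't been proved, though, and a separate lesion on the same chromosome could give the same result.

The remedy holds either way. Raise FRT42D grh^IM/FRT42D GFP females carrying hs-FLP, with a GFP that is expressed maternally, and heat-shock them as larvae. Cross them to males lacking GFP. Germ cells that stay heterozygous fill their eggs with GFP, so pick out the dark embryos before fixing. They will be scarce, so combine ind with your other probes.

If the fathers are grh/CyO, ftz-lacZ, don't equate missing stripes with a zygotic null, as very few embryos appear to stain once maternal grh is gone. Order the FRT42D GFP stock and plan on sorting by hand.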